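Dipping a porous support alternately in charged polymer and molybdenum disulfide is supposed to build a fine filter. I've been reading that the coating can slough off if it goes straight into water without a brief drying, probably because it hasn't bedded down. The filter later tested is then partly bare.

I also read about arrays of dried gene-delivery vector, intended to give each island of cells one construct. A well-meant rinse can increase cross-contamination, possibly by carrying vector or cells next door. Both times, an innocent-looking liquid step seems to undo the preparation.

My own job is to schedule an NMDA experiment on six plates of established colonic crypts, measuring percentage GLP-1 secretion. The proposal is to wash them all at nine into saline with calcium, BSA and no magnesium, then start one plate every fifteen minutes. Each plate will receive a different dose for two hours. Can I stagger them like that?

I too would be leaving an attached layer in a liquid that it wasn't prepared in, and a marginal grip has more chance to fail the longer it waits. My crypts correspond to the coating, and waiting time tracks dose. Early losses would weaken the signal, while losses during stimulation would cut the lysate and raise the percentage. I could manufacture a dose response.

Shuffling the order won't be enough, because crypts can detach rapidly without Mg²⁺, calcium or no calcium. The evidence is slim, but GLUTag cells' tolerance doesn't transfer. I'll wash each plate just before use in 1.2 mM Mg²⁺ and spread doses across plates. Stimulations will stay at 1.2 mM unless a pilot, booked first, shows that marked fields keep their crypts with less for the full two hours.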